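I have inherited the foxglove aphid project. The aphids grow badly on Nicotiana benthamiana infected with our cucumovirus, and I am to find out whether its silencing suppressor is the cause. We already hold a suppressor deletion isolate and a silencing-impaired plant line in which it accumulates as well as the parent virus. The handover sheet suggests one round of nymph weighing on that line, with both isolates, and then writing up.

The titers match only in plants with impaired silencing, and that impairment could change what harms the aphids. A virus that normally discourages feeding might become toxic there, while the deletion isolate discourages feeding instead. I would get equally small aphids and wrongly call the suppressor inert and the plant line a faithful substitute.

So I need mock, parent and deletion treatments on both normal and impaired plants, with titers checked. After five days of growth, I will move all the weighed nymphs to healthy normal plants and measure their growth rate again. Separate adults will give me 12-hour electrical penetration graphs. Each group gets compared with mocks from its own plant line.

If they drink less phloem sap and later recover, I will call it deterrence. If they drink at least as much and stay slow, I will infer toxicity. Anything else stays unresolved.

My benchmark is the parent virus on normal plants. Should the rescued deletion isolate share its mechanism, the trigger does not require the suppressor, although the suppressor may help by raising titer.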